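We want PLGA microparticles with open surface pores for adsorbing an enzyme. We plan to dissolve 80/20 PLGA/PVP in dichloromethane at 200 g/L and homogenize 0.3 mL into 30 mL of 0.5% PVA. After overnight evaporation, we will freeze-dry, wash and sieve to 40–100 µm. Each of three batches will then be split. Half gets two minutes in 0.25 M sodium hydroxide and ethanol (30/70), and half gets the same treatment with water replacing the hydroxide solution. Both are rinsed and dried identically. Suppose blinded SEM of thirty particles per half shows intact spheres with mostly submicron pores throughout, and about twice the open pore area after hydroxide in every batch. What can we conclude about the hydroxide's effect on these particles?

Begin with how the two halves were made. Each pair shares one emulsion, evaporation, freeze-drying, wash and sieving. Those steps can create pores and vary between batches, but they precede the split, so they should not favour the hydroxide half three times over.

PVP is the obvious rival explanation, because it dissolves in water and ethanol and leaves holes behind. Ethanol can also swell and soften PLGA. Yet both halves spend two minutes in 70% ethanol and are rinsed and dried alike, so ordinary leaching and solvent effects are already in the control. If hydroxide exposes more PVP by removing a polymer skin, that is part of its effect.

The treated half does receive sodium ions along with the alkalinity. At about 0.075 M in the final mixture, though, sodium has no obvious way to double pore area, whereas hydroxide readily cleaves PLGA's ester bonds. Salt left after rinsing would be more likely to cover pores than to open them.

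Could the imaging mislead? Coating can narrow submicron pores and the beam can damage PLGA, but both halves face those problems, and blinding guards against choosing flattering particles. The spheres are intact throughout, so fracture faces are unlikely to be masquerading as porous surfaces. Slight shrinkage would not account for a twofold difference either.

The thirty particles in each half sharpen its average, but your independent replicates are the three batches. That is too few to fix the size of the effect precisely, although a large, similar change in every pair is persuasive. The images also describe only dry surface openings, and leave pore depth and enzyme uptake unmeasured.

I would conclude that, under these conditions, hydroxide roughly doubles the open surface pore area beyond what aqueous ethanol alone gives, while leaving the spheres intact and the pores mostly submicron. I am confident in that reading, with surface hydrolysis as the likely, though untested, mechanism. Report the result as three paired batch comparisons, and proceed with the treated particles to enzyme adsorption, as this conclusion needs no further control.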